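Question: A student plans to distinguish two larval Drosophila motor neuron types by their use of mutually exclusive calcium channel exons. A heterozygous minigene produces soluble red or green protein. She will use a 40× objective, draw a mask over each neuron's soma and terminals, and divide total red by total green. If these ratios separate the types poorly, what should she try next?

Model answer: Her measurement pools distinct regions. When regions differ in composition, their total reflects their relative sizes as well as the property of interest.

Here, terminals are expected to favor the dominant exon more than somata, a pattern of unknown cause established for one gene. A neuron with a larger arbor will seem more biased, so anatomy could add scatter or cancel a true splicing difference.

She should split the masks, because soluble reporters need not share one ratio across a neuron, and compare types within each compartment. She should also image a fluorophore-swapped construct at the same settings. The geometric mean of the two constructs' raw B/A exon signals calibrates each compartment. Calculating log2(terminal ratio/somatic ratio) for each construct then tests the shift: matching signs indicate that it follows the exon, and opposite signs that it follows the color.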